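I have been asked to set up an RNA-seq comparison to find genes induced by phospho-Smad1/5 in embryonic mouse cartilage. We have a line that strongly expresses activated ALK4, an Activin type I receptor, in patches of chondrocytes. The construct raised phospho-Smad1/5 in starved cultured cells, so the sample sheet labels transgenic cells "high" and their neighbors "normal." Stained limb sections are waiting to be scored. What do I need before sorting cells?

The stain in these sections has two possible sources: the cartilage's own BMP receptors and the added ALK4. Both use Activin type II receptors, which we haven't increased. Excess ALK4 could occupy them and cut the native signal, while its preferred substrates, Smad2/3, keep it from phosphorylating much Smad1/5. Starved cells had almost nothing to lose, so they couldn't have warned us. My "high" samples might be low, which would turn my gene list upside down.

I'll score the sections first, looking for loss where BMP signaling is normally strong and gain where it is weak. Neighboring cells will tell me whether the stain worked, and BMP receptor knockdown will show what real loss looks like.

If the patches are dim, I'll co-express ActRIIA, with an ActRIIA-only control. Recovery would support competition, although extra partner might simply strengthen ALK4 itself.

Then I'll relabel the samples by measured signal. ALK4 also switches on Smad2/3 targets, so I'll check candidate genes against the BMP receptor knockdown before attributing them to Smad1/5.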